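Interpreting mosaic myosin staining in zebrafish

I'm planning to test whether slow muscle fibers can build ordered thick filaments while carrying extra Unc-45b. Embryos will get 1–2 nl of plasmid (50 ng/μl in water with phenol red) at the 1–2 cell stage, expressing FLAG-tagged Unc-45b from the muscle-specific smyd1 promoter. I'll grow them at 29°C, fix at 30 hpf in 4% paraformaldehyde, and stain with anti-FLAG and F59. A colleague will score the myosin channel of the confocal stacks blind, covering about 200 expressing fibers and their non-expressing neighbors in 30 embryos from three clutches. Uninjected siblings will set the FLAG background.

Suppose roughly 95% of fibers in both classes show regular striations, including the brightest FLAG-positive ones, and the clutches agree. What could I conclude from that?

My first thought is that injected plasmid can burden a fiber and disorganize its myosin, whatever it encodes. But that would create defects in expressing fibers, and here they match their neighbors. There is no phenotype for burden to explain, so an unrelated-protein control would not change this reading.

Could I be missing damage because badly affected fibers die, or because the protein arrives after assembly? Either would have to remove or spare nearly every susceptible fiber. The smyd1 promoter is active as muscle differentiates, so expression should overlap filament assembly, and the fibers keep adding myosin through 30 hpf. Mosaic expression also gives a wide range of doses. If the excess were disruptive, I would expect some disordered survivors among the brightest cells, and those look normal.

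I also wonder how much extra activity the FLAG signal represents. It demonstrates transgene protein on top of the endogenous supply, but gives neither the fold excess nor proof that the tagged protein is fully active. A small tag is unlikely to abolish function, so this mainly limits how broadly I word the claim.

I would conclude that slow fibers can build and maintain regularly striated thick filaments to 30 hpf while carrying extra FLAG-tagged Unc-45b, across the levels achieved. F59 is a suitable marker for these fibers, and blind scoring against neighbors makes the comparison convincing. The conclusion applies at confocal resolution and leaves ultrastructure, contractile function, later stages and higher doses untested.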